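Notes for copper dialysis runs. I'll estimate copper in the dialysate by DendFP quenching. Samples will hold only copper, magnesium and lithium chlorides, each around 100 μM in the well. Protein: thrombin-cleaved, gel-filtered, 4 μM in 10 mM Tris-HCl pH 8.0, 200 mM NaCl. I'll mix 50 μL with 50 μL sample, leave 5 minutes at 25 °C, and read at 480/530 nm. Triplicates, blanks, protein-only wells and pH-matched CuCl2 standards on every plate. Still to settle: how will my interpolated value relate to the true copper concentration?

My samples contain magnesium and lithium while my standards don't, so I first wonder whether either could quench DendFP or displace copper. Both are closed-shell ions with no visible absorption or accessible redox chemistry, and both bind weakly to the histidine-type sites that copper favours. To compete at 100 μM, they would need affinities approaching copper's, whereas I'd expect roughly millimolar or weaker binding. They also add almost nothing to the ionic strength beside 100 mM NaCl.

Then I think about Tris, which does bind copper. At 5 mM in the well it will lower free copper considerably, but it does so equally in my pH-matched standards, so the curve still reports total copper. The protein, at 2 μM, takes up little of the metal, and that too is shared with the standards.

I therefore expect my interpolated value to match the true copper concentration within assay error, with no appreciable bias from magnesium or lithium, provided it falls on the responsive part of the curve. If I plot standards as final well concentrations, I should read about 100 μM and double it to get about 200 μM in the dialysate. If I plot their concentrations before mixing, no correction is needed.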